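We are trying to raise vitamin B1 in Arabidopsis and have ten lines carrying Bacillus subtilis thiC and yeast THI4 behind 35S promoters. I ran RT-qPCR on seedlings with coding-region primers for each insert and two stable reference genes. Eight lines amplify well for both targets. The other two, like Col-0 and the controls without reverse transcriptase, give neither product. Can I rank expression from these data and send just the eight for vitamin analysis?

A qPCR signal comes from every transcript that the primer pair can amplify. That causes trouble when Arabidopsis carries extra copies of its own THIC and THI1. The native copies apparently get turned down, even THI1, which has no riboswitch, so combined signals can look normal while free thiamin climbs more than tenfold. Such plants need construct-specific assays and separate vitamer measurements.

Your inserts come from a bacterium and a yeast, and Col-0 gives no product. Your primers therefore already report the transgenes alone, and changes in native expression cannot hide them. Go ahead with your ranking.

For each target, subtract the mean reference Cq from the target Cq to obtain ΔCq. Choose a weak but clearly positive line as calibrator, since Col-0 has no signal to divide by. Subtract its ΔCq from each line's value and calculate 2^(−ΔΔCq), provided efficiencies are near 100%.

Set aside the two negative lines if their reference genes amplified normally. Send the eight for measurement of thiamin and its two phosphate forms, since expression does not guarantee accumulation.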